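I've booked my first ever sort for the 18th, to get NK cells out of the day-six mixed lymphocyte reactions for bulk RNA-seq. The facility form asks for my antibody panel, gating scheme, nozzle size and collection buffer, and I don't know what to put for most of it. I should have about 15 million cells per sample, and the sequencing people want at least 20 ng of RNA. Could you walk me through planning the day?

I'd request a viability dye, CD3 FITC, CD56 PE, NKp46 and CD16 on BV421, and CD14 and CD19 on APC. Gate generously on scatter to include blasts, then tight singlets, live, CD14/CD19 negative, and CD56 positive with NKp46 or CD16. Exclude only cells as CD3 bright as T cells, since NK cells can acquire CD3 from activated T cells and strict gating could bias your RNA-seq. Choose the 100 micron nozzle, purity mode and chilled RPMI with 20% FBS for collection.

Aim for 100,000 NK cells, assuming 0.5 to 1 pg RNA each. Your input should suffice, but check NK frequency on a spare well beforehand. Transfer is less certain in MLRs, so look for CD3 dim NK cells too. If there are none, gate CD3 negative.

Allow two hours for preparation and about an hour's sorting per sample. Bring unstained and single-stain controls, and filter cells at 10 million per ml in PBS with 2% FBS and 1 mM EDTA.

Promptly pellet, lyse in 350 µl RLT with mercaptoethanol, and freeze at minus 80. Below 50,000 cells, sort directly into TRIzol LS to limit losses.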